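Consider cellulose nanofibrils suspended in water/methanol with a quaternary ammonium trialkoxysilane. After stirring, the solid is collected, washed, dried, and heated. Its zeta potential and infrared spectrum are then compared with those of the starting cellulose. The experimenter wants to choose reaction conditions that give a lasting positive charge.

The added charge comes from retained silane. Curing can fix only what survives washing, so retention must begin in the flask. The customary pH 4 slows silanol condensation, and almost nothing may remain. Raising the pH speeds condensation, which probably anchors the silane in time.

Therefore, hydrolyze for two hours at pH 8, then react with the fibrils at that pH for 24 hours before washing. Silanols also join each other, so expect some aggregates. Because the supporting evidence is narrow, confirm that the zeta potential stays positive after ethanol washing.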